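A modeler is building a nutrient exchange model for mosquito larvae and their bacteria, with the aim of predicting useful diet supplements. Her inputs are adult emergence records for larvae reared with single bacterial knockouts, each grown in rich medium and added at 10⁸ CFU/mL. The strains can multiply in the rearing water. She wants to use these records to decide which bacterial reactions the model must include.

Let I be the cells added and G the cells subsequently produced on larval food, both per mL. The share of biomass made in rich medium is roughly I/(I + G). Supposing G is 10⁸, that share is half when I is 10⁸, but 0.001% when I is 10³. Larvae digest both kinds, so imported biomass can conceal a needed reaction, although this mechanism remains unproven. Before excluding reactions, she should retest every knockout from about 10³ CFU/mL. Because mutations can also reduce G, she should count bacteria in water and washed larvae, retaining 10⁸ to check for rescue.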